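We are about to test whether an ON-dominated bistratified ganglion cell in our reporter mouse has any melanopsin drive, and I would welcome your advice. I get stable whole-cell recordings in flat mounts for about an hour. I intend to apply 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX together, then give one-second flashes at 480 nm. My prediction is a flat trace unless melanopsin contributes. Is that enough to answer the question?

I would change the prediction. With that bath, expect that a cell with OFF input may hyperpolarize modestly for as long as the light stays on, then recover and perhaps burst. Save the nearly flat prediction for a bath that also contains 1 μM ACET.

ACET selectively antagonizes GluK1 kainate receptors, which carry cone input to OFF bipolar cells and seem to be only partly blocked by 40 μM DNQX. Your cell could thus retain some excitation in the dark and lose it in the light.

Here is how I would use your hour.

1. Apply the drugs in stages. Begin with control medium, introduce L-AP4, add D-AP5 with DNQX, and finish by adding ACET. Watch for a reversal in L-AP4, which can expose OFF input in an ON-dominated cell.
2. Lengthen the flashes to about 15 seconds, and cover approximately 11 to 13.5 log photons/cm²/s at every stage.
3. Trace the voltage floor beneath the spikes, and take its mean over the last five seconds minus baseline. Review offset separately. The transients can collapse while the sustained response remains.
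4. In separate retinas, keep the same schedule but omit ACET, to see whether time alone completes the block.
5. Read a hyperpolarization that is similar across intensities and mostly abolished by ACET as OFF leakage. Invoke melanopsin for an ACET-resistant depolarization that appears around 12 log photons/cm²/s, builds gradually, scales with intensity and takes many seconds to subside.
6. If you find the latter, stain for melanopsin and examine tracer coupling to help locate its source.

Direct evidence for this leak is limited to one cell type, and other labs' results are mixed, with population spike recordings sometimes showing no sign of it. Let your own voltage comparison before and after ACET establish whether your cells have it.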